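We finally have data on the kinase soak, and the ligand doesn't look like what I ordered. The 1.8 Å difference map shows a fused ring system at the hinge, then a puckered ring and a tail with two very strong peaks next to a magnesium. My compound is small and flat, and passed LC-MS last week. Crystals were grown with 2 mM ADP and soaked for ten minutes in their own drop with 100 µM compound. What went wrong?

You're almost certainly looking at ADP. The fused rings are adenine, the puckered ring is ribose, and the two strong peaks are phosphates coordinating magnesium. Your compound faced a twentyfold excess of nucleotide, with only ten minutes to exchange. Refine Mg-ADP to confirm, and check the residual map in case your compound bound elsewhere.

For the next attempt:

1. Wash out the ADP by moving crystals through three drops of stabilizing solution over a few hours. Omit nucleotide and magnesium, and raise the precipitant slightly so they don't dissolve. If ADP persists, add 2 to 5 mM EDTA.
2. Soak in a fresh drop with 1 to 5 mM compound, as solubility allows, at about 5% DMSO. Harvest at two hours and overnight, stepping up the concentration if crystals crack.
3. Keep the compound in the cryoprotectant, and collect a washed, unsoaked control to see whether the site emptied.

If the crystals won't survive without ADP, co-crystallize instead. Incubate dilute, nucleotide-free protein with a three- to fivefold molar excess of compound (more if it binds weakly), concentrate it, and microseed from your ADP crystals.

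In the new maps, look at the phosphate positions first. Your compound may overlap adenine at the hinge, so the phosphates are the clearest sign of leftover ADP.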